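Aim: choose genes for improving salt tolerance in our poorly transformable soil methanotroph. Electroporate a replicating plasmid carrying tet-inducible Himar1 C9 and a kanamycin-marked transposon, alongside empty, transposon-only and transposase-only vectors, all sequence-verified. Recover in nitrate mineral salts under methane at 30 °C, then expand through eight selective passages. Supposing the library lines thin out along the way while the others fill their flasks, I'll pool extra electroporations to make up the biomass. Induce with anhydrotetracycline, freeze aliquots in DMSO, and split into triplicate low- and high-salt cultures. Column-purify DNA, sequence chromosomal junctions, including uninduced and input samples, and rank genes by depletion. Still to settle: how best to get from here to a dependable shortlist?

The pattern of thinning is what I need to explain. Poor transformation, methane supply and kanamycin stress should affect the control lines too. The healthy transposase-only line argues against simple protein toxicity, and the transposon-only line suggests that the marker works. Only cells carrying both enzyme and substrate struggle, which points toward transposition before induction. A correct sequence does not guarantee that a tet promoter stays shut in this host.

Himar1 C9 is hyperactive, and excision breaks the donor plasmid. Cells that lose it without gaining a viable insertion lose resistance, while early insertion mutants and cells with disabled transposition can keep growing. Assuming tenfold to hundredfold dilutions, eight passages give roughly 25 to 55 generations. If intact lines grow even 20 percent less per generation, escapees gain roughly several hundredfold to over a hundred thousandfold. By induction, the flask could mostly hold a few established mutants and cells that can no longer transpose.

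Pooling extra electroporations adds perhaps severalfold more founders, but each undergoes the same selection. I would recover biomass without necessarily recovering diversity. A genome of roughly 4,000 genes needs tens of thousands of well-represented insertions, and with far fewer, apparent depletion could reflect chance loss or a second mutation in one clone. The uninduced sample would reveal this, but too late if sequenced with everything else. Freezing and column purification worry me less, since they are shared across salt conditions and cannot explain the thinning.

So which can I reduce, the number of generations or the loss in each one? With so few transformants, I cannot avoid a long expansion, and inducing early would probably leave too few cells for a dense library. That leaves the loss per generation, which should depend on how much transposase leaks and how active it is. C9's hyperactivity is useful during a brief induction but a liability for all the growth before it. If a milder enzyme transposes severalfold less often, I can induce severalfold more cells, whereas no induction will rescue a donor that has already been lost.

The cause is still an inference, but thinning confined to the complete construct would be enough for me to make two changes to the plasmid. I would replace C9 with Himar1 E137K, which keeps only one of its two activating substitutions, and put its translation under a theophylline riboswitch while retaining tet control. The rebuilt lines must grow like the empty vector over the eight selective passages. I would then induce with anhydrotetracycline and theophylline, pool independent inductions until unique junctions level off, and take that library into the salt screen as planned.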